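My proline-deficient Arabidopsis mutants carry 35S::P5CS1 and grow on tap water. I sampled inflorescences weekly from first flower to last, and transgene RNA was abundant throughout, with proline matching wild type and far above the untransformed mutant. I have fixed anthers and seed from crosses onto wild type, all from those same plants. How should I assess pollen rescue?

Go ahead and score the material you have. Salt watering is useful when 35S-driven P5CS goes silent around flowering and floral proline drops to mutant levels. Your inflorescences kept both expression and proline throughout, so it is unnecessary here.

Compare the fraction of aberrant grains with wild type and the untransformed mutant, then genotype the cross progeny. Full rescue gives almost entirely normal pollen and 50% transmission of a heterozygous mutant allele. If rescue fails, remember that proline in the flower need not reach the pollen.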